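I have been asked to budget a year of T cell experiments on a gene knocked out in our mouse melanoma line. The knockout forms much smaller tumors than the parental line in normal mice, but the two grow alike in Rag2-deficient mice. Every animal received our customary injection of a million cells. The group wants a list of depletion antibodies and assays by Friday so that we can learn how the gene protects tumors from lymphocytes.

The million cells were carried over unchanged into a more permissive host. That many might let a poorly engrafting line catch up, so I cannot yet assume that lymphocytes explain the defect. A tenfold reduction can uncover a large gap. The evidence for this is slim and comes from bacteria, so I need our own pilot.

I will budget first for both lines in Rag2-deficient mice at a million, a hundred thousand and ten thousand cells. If they separate where parental tumors still form reliably, I will repeat with about ten fresh mice per group, adding a rescued knockout. That would show a role independent of adaptive immunity, although an immune role could coexist.

To size the immune part, I need both hosts at identical doses, the difference in mean log10 burden between lines, and a line-by-host interaction test at each dose. I will also check early graft survival in normal mice and report all doses.

If the lines stay equivalent near the minimum engrafting dose, and the normal mice show a defect only as adaptive responses develop, I will order the antibodies.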